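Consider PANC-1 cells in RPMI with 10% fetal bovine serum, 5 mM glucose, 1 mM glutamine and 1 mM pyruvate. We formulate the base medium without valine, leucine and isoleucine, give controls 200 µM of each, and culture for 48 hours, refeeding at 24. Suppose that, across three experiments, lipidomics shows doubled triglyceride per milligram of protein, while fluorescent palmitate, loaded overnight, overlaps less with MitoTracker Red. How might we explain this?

Fatty acids entering a cell are activated to acyl-CoA, after which they can be built into membranes, carried into mitochondria for oxidation, or stored as triglyceride. Lipidomics measures the size of that store, while fluorescent palmitate shows us where recently supplied fatty acid ends up. Branched-chain amino acids bear on this traffic because they serve as fuel, building blocks and, through leucine and mTORC1, a growth signal.

Since all three are essential, we might wonder whether we are simply watching dying cells with failing mitochondria. That would require severe starvation, but ordinary serum at 10% still supplies roughly 15 to 40 µM of each, and we renew it at 24 hours. Protein recycling, which is active in PANC-1 cells, adds more, and glucose, glutamine and pyruvate remain available for respiration. Over two days we should expect slower growth in living cells, making general collapse an unlikely explanation.

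We can therefore read the two results as a shift of fatty acids away from mitochondria and toward storage in lipid droplets. Reduced entry through the carnitine shuttle would leave more acyl-CoA for triglyceride synthesis, or increased esterification could capture it first, with slower growth also lowering demand for membrane lipid. Overlap reports location, so reduced oxidation remains our inference, but the simplest explanation is that cells short of branched-chain amino acids store more of their fat and burn less.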